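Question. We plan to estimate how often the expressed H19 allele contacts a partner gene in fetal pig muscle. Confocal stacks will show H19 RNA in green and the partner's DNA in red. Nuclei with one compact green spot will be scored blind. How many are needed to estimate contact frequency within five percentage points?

Model answer. The design locates a source through something it releases. Products that survive departure can mark places where their source is absent. In roots, fluorescent reporter protein can enter neighbouring cells and make a silent promoter seem active there.

Here, displaced RNA could create false contacts or hide real ones. More nuclei would only make the wrong quantity more precise.

In this tissue, about three quarters of single H19 spots lie away from both loci, probably through migration. As planned, the experiment measures only RNA-to-partner distance. First pilot RNA–DNA FISH, adding an H19 DNA probe in a third colour. If many spots lie over about 1 µm from either locus, choose a validated allele tag. Then score DNA-to-DNA contacts, allowing roughly 400 independent nuclei, and more if fetuses differ.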